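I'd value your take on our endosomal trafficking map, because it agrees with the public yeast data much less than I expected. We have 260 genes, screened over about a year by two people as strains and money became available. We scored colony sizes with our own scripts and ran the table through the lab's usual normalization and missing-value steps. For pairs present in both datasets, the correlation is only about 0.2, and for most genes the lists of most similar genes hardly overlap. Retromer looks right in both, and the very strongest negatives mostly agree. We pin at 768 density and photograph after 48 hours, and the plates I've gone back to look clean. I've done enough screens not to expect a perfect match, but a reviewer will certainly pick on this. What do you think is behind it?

My best bet is batch effects, given two people and a year of screening. Strong signals such as retromer survive these, while weaker profiles cluster by when they were made. Label your clustered queries by date, operator and medium lot. If they group that way, normalize each array strain within batches, taking care with batches of related queries.

Next I'd suspect the processing. Recompute the comparison using only measured pairs, since imputation can scramble similarity lists, and rescore some plates with SGAtools to test your spatial and linkage corrections. If scattered gaps cover half the table or more, genes may share too few partners to compare. Completing a random panel against all 260 may help more than scattered additions, though not always, so test both by masking the public data.

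Some disagreement is just noise, because most pairs don't interact. If your reciprocal pairs also correlate near 0.2, your own precision is limiting. For the reviewer, repeat about ten queries in one batch, and show how well each dataset recovers known complexes.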